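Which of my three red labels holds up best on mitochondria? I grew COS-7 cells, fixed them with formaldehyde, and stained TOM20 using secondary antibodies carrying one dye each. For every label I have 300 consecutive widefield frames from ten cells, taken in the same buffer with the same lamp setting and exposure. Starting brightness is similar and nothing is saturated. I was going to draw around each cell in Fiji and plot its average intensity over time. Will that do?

Yes, that will do. The time to distrust a whole-cell average is when the label can change compartments during the recording. In living cells, light damages mitochondria, and some dyes escape into the endoplasmic reticulum and go on fluorescing. The cell then looks bright after its mitochondria have dimmed, and you need a mitochondrial mask for each frame to see the real loss.

Your cells are fixed, and your dyes are attached to antibodies bound to a crosslinked target. The label stays where you put it, so fading of the cell reports fading of the mitochondrial stain.

1. Open the original stacks, with no bleach correction or frame-by-frame rescaling, since either would alter the decay you want to measure.
2. Play each movie to check focus and stage drift. Register any that slide sideways, and discard any that lose focus.
3. Draw one outline around each cell and another over nearby empty coverslip. Add both to the ROI Manager.
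4. Use Multi Measure to get the mean cell intensity C and mean background B in every frame n.
5. Calculate retention as [C(n) − B(n)]/[C(1) − B(1)]. Subtracting background matters because the camera offset does not fade and would make every label look more durable.
6. Average the normalized curves for each label, and show the spread between cells. Use only fields that had not already been exposed during another recording.
7. Report the number of frames taken to reach 0.8 and the fraction remaining at frame 300, because curves that start together can separate later.

The label that keeps the most signal is your best choice for this buffer and illumination. The order may differ in another mounting medium, so repeat the measurement if you change it.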